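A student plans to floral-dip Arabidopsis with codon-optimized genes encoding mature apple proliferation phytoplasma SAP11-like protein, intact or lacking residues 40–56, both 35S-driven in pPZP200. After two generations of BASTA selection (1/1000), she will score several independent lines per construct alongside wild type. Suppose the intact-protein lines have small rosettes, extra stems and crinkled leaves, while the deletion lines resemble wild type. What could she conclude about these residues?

Suppose she concludes that these residues matter and turns out to be wrong, even though selection worked and the wild type looked normal. Working backwards, I notice that BASTA resistance only shows that the marker is active. It says nothing about how much SAP11-like protein a plant contains.

Could the deletion lines simply express their transgene poorly? Insertion site, copy number and silencing certainly make 35S lines vary, and with one line per construct that would be a serious alternative. Here, though, several independent deletion lines would all have to fall below the effective level while the intact lines exceeded it, with the same promoter and vector. Chance insertion effects are unlikely to sort so neatly by construct. They also would not readily give independent intact lines the same combination of small rosettes, extra stems and crinkled leaves, which fits the known action of SAP11 proteins on TCP transcription factors.

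What independent lines cannot reveal is an effect of the deletion on the protein itself. Removing seventeen residues from a small protein could disturb folding or speed degradation in every line. That is plausible, although accumulation would have to fall substantially to erase the whole phenotype under a strong promoter. It would still mean that the region is needed to make an effective protein, but it would undermine a claim that these residues directly contact a target or direct nuclear entry. A protein this small may also enter the nucleus by diffusion, so I would not infer localization from plant shape.

I think she can conclude that residues 40–56 are required for this protein to produce the growth and leaf changes in Arabidopsis under these conditions. She cannot yet say that they are sufficient, or whether they support binding, localization or stability. Transcript measurements and an immunoblot showing comparable protein levels would let her go further and attribute the loss specifically to activity.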